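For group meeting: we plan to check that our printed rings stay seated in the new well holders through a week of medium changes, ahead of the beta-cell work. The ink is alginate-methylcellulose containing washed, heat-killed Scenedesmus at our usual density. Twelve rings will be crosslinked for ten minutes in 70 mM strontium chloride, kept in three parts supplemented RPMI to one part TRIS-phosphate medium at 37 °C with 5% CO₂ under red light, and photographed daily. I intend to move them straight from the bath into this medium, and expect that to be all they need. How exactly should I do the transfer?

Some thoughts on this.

The aim is to see whether the rings stay seated, and daily photographs record that almost directly. So I am looking for anything about the transfer that could unseat a ring and be mistaken for a bad holder.

Algae under red light first suggest oxygen bubbles, which could lodge in the gel and float it. These cells are heat-killed, though, so they cannot photosynthesise, and washing removes most of what they released. Cold medium can also shed gas as it warms, but ordinary equilibration in the incubator deals with that.

Next I wonder about the chemistry. RPMI is rich in phosphate and bicarbonate, so carried-over strontium could form some precipitate. A drained ring brings only a modest amount into a much larger volume, and medium changes will remove the dissolved excess. A little haze would hardly hide whether a ring is in its holder. Phosphate and sodium can also gradually loosen alginate, but strontium binds it more strongly than calcium does, and ten minutes at 70 mM is a reasonable crosslink for printed strands. Some swelling and loss of methylcellulose are likely, and tolerating those is part of what the holders are being tested for.

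I am fairly confident that direct transfer is all these rings need. I would equilibrate the mixed medium at 37 °C and 5% CO₂, lift each ring from the bath at ten minutes with a sterile flat spatula, and let the excess drain against the vessel wall. I would then slide it flat into its holder without stretching it, add medium slowly down the side of the well until it is covered with no air trapped beneath, and take the starting photograph. Go ahead as planned, with no extra conditioning step.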